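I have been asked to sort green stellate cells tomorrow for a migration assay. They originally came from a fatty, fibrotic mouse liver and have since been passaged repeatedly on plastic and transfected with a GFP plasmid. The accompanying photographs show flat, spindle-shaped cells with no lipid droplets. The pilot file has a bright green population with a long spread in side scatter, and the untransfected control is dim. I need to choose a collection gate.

Do I need to cap side scatter? I would for freshly isolated hypertrophied cells selected by green droplet autofluorescence, because the highest scatterers mostly emerge opaque and without discrete droplets. These cultures have already lost their droplets, though, and their green signal is GFP. That reason for taking only the medium band does not apply. I will exclude debris, doublets and dead cells as usual, set the green threshold against the untransfected control, and collect the positive cells across their normal scatter range. A tighter gate would simply waste usable cells.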